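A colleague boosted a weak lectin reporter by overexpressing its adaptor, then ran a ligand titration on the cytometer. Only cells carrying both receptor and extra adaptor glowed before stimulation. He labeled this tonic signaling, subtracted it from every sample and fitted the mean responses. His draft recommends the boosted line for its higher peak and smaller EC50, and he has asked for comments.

The label is premature, because the glow most likely comes from the lectin binding glycans within the culture. Test this with a competing sugar and a nonbinding one, such as 25 mM mannose and galactose for dectin-2. Include plain medium, wait 48 hours for old reporter to disappear, and measure after 16 further hours without ligand. Selective suppression, with an unrelated pathway unharmed, supports binding.

The recommendation also needs checking, since means hide overlap between doses. Calculate each line's dose–fluorescence mutual information from individual cells, maximized over dose weights. The brighter line may carry less.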